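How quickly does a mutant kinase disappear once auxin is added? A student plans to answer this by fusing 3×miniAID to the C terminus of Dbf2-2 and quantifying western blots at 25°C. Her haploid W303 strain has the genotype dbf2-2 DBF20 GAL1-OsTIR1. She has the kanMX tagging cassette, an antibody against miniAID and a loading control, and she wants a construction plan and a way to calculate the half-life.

The usual approach is direct tagging, whose weakness is that the tag alone can disable an impaired protein. That matters when the protein is the sole source of an essential activity. In dbf2-2 dbf20Δ cells, one or three miniAID repeats are lethal even uninduced, so CDC14-TAB6-1 must go in first.

Here, however, DBF20 is intact. Total activity is the sum of the Dbf2 and Dbf20 contributions, and Dbf20 supports life even when DBF2 is deleted. She should therefore tag directly, without a bypass, select on G418 at 25°C and confirm the junction and the dbf2-2 mutations.

She should then induce OsTIR1 with galactose, add auxin and sample at intervals. If protein is made at a constant rate s and degraded with rate constant k, then dP/dt = s − kP. The normalized signal therefore follows P(t) = B + (P₀ − B)exp(−kt), where B = s/k is the plateau. Fitting this curve gives the half-life, ln(2)/k. Continued growth on auxin is expected, so the blot is her measure of depletion.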